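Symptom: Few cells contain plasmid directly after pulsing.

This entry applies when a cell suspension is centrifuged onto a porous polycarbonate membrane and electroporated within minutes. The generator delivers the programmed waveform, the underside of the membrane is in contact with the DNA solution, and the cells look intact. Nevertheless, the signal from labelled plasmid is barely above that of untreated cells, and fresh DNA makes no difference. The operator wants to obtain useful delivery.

Test an alumina-coated membrane before adjusting anything else. Make it by growing about 12 nm of the oxide at 90 °C by atomic layer deposition. Process it alongside the current membrane, matching the pulses and the time from spin to pulse, and assay uptake without delay.

Centrifugal force alone does not guarantee a seal. Cells probably have to attach promptly around the pores, and a stronger pulse does nothing to improve attachment. Uncoated, PVP-treated and fibronectin-treated polycarbonate can all give almost no delivery in this short window.

If alumina is much better, adopt it. Then verify expression and absolute cell numbers at 48 hours against untreated and no-plasmid controls, as greater uptake may bring greater cell loss.

If both membranes perform poorly, inspect unpulsed cells on each over about five hours. Clumps suggest an adhesion problem. If cells spread individually, move on to porosity and pulse settings.

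Support for this remedy comes from INS-1 cells, so confirm it for other lines. The fibronectin warning is tentative and does not cover cells grown on the membrane for hours.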